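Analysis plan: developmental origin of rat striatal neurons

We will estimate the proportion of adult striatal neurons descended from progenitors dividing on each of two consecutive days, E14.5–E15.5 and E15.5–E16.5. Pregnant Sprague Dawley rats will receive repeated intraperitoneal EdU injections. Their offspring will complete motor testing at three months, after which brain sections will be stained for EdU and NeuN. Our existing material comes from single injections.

These counts arise only from cells that took up a brief pulse in animals that then survived birth and nursing. Dosing every three or four hours would favor uptake but could leave no adults. In mice, a regimen tolerated on one day can destroy nearly whole litters on the next.

We will therefore fix schedules by survival before assessing coverage. Each day will have separate dams and its own pilot, starting with four 15 mg/kg injections six hours apart. This is borrowed from ICR mice and is unvalidated for these rats and stages. We will record stillbirths, abandonment and numbers weaned. Heavy losses will prompt fewer, more widely spaced injections. Lowering the dose alone is untested, since handling stress may contribute.

Once litters are reliably reared, we will compare newborn labeling density with single-injection controls. Adult coverage will be double-positive cells divided by all NeuN-positive cells, sampled at several rostrocaudal levels. We will not treat a two-day sum near 100% as proof of saturation, because inherited label lets the windows overlap.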